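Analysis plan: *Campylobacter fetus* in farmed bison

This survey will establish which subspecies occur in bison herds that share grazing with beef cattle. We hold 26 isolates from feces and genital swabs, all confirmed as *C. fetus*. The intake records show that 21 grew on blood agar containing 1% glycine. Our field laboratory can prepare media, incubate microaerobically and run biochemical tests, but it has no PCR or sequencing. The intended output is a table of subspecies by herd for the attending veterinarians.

The 21 positive records all come from a concentration that either subspecies can tolerate. Subsp. *venerealis* can grow at up to 1.1% glycine, so counting these isolates as subsp. *fetus* could hide the agent of a notifiable cattle disease. We will require growth above 1.1% for that identification. Until retested, they will be listed as "*C. fetus*, subspecies undetermined; *venerealis* not excluded."

1. We will pour blood agar with 0, 1.0, 1.1, 1.2, 1.3 and 1.5% glycine (w/v). Weights will be calculated on the final volume, blood included, because the closest levels differ by only 1 g/L.
2. All 26 isolates will be adjusted to McFarland 1, plated in duplicate and incubated microaerobically at 36–37°C for about three days.
3. Each batch will include genetically typed *fetus*, classical *venerealis* and biovar intermedius controls. We will accept it only if all three grow without glycine and *fetus* alone grows above 1.1%.
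4. We will record each isolate's highest concentration with clear growth.
5. We will test selenite reduction and H2S production in cysteine medium. These cannot replace the series, since intermedius and *fetus* are both positive. Growth at 42.5°C is too inconsistent to use.

Isolates that grow above 1.1% with both reactions positive will be counted as subsp. *fetus*. Those that do not grow above 1.1% will be counted as intermedius if both reactions are positive, and as classical *venerealis* if both are negative. Borderline growth and other patterns will be repeated or referred.

The herd table will state the concentrations tested and mark identifications as presumptive. Support for the cutoff comes from one laboratory and this particular series is unvalidated, so the controls serve as our local check. Any presumptive *venerealis*, and any result affecting breeding certification, will go to a reference laboratory for genetic confirmation.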